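How many marbles should a mouse bury? In a common anxiety test, about half of those offered. But a nursing mother with her pups buries almost none, so if you plan around the ordinary baseline, you will be looking for a decrease that has no room to happen.

Now consider a drug that blocks mitochondrial respiration. A dose sufficient for human cancer cells can leave mouse melanoma cells still respiring, possibly because the binding site differs between the species.

Both forecasts carry over a property of the original subjects, and so make the newcomers seem too familiar. Let's take that into chemistry.

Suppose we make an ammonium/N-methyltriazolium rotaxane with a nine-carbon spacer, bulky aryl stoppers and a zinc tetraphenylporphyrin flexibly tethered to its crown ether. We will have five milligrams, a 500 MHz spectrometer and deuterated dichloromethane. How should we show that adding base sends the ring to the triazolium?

You will want to look up the signature of switching, but it was established on other molecules. A borrowed signature assumes that your case contains only the influences theirs did. Our ordinary mice are shuttles with plain crowns, whose arrival shields the N–CH₃ and moves it upfield. Our molecule adds a porphyrin, itself a powerful source of shielding. Insist on the upfield move, and you could discard a working switch.

No analogy gives you the sign, so learn it: with this tethered porphyrin, deprotonation moves the methyl about 0.6 ppm downfield. The protonated dication probably folds the porphyrin against the vacant triazolium, and shuttling breaks that contact. Record spectra before and after base, and locate the ring from three other changes: about +1.5 ppm for the triazolium C–H, +0.7 for its adjacent CH₂, and −1.2 for the CH₂ groups flanking the ammonium.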